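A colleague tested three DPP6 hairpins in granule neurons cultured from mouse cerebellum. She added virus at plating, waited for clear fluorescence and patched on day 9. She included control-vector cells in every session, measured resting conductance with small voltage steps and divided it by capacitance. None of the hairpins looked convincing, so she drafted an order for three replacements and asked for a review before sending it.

Repeat the recordings at days 14–18 after plating before replacing anything. On day 9 these neurons are still developing electrically, and DPP6 knockdown has a much larger effect once they stabilise at about two weeks. Her controls and normalisation handle drift and cell size, but cannot restore a signal that has yet to emerge. She should confirm that controls fire repetitively and have steady resting potential and input resistance across days, then interleave the hairpins. How much day 9 understates the effect is unknown, so these constructs may still prove useful.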